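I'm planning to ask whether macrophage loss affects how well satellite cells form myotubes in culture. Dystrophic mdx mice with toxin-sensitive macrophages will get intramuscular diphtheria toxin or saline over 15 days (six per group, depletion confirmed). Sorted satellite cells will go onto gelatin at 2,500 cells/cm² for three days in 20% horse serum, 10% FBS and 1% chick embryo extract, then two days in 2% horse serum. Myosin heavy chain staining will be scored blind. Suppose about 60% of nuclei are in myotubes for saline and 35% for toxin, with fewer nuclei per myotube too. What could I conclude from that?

If this result misled me despite confirmed depletion and blind scoring, I would look first at the three days of growth. Equal plating does not guarantee equal density when serum is withdrawn, and sparser cells fuse less, which could lower both measurements.

How large would that difference need to be? As a rough estimate, falling from 60% to 35% would take a twofold or greater density deficit, meaning at least one lost doubling out of perhaps three. That is possible, but it would be a substantial growth or survival defect in very rich medium, and itself a lasting consequence of treatment. It would also be visible, because calculating the fusion index already gives me total nuclei per field. I would compare those counts before naming a mechanism.

I also wonder whether nonmyogenic cells could have come through the sort and inflated the denominator. They would need to make up about 40% of the toxin cultures if controls were pure. That is unlikely after a sound sort, and simple dilution would not readily explain smaller myotubes.

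I would conclude that satellite cells from macrophage-depleted mdx muscle form myotubes less well, and that the impairment persists after five days outside the animal. Similar nuclear densities would point to differentiation or fusion itself, with many myosin-positive single cells favouring a fusion defect. If toxin cultures were much sparser, I would replate at matched density before making that narrower claim. The result would not show that macrophages act directly on satellite cells.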